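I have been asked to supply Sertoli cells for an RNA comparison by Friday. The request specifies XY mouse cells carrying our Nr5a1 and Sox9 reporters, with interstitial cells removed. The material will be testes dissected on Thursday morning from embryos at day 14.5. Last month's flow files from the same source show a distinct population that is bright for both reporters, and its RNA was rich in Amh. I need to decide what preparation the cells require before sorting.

A hasty plan would add days of culture to correct a fate that is already right, and would change the RNA I am supposed to measure.

Sertoli identity does need help when XY embryonic stem cells go through the fetal ovarian somatic cell protocol. They become Foxl2-high and Amh-low despite their Y chromosome. For those cultures, I would add 20 μM IWR1 on day 4 to inhibit WNT, keep 20 ng/mL BMP4 and 2 ng/mL FGF9, and collect around day 8.

My cells, however, come directly from day 14.5 testes. They acquired their identity in the embryo and have never been in that induction medium. Last month's strong Amh agrees with this, so an ordinary fresh sort is the right preparation.

1. I will dissect the gonads, confirm that they have testis cords, and trim away the mesonephros to limit contamination.
2. I will dissociate them with our usual enzyme mix, stop digestion promptly, and filter the suspension. From then on, I will keep it cold to limit changes in expression.
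3. I will stain for PDGFRα and add a viability dye, using reporter-negative and single-color controls to set the gates.
4. I will collect live, single, Nr5a1-high, Sox9-high, PDGFRα-negative cells, which excludes the PDGFRα-positive interstitial population.
5. I will rerun a small aliquot to check purity and save another for AMH and PAX8 staining, since Pax8-positive supporting-like cells also express Sox9.
6. I will lyse the rest immediately, extract the RNA, check its integrity, and confirm strong Amh and Dhh with little Foxl2.

I only need to book the sorter for Thursday afternoon, and the RNA can be ready on Friday.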